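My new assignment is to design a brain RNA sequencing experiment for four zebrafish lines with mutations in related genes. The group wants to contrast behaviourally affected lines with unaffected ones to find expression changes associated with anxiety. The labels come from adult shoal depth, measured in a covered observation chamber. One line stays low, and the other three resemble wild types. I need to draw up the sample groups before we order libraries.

The whole contrast rests on those three lines really being unaffected. All I know is that they look normal under cover. A mutant that overreacts to exposure can lose its bottom-dwelling in a chamber, and putting it in my comparison group would dilute the very expression changes we want. Wild types may hardly respond to the setting, so their behaviour cannot validate the labels.

Before ordering, I need all four lines and their controls filmed both enclosed and uncovered in the middle of the room. I will use fresh shoals of ten, one tank, one water depth and similar brightness, recording for ten minutes after five of acclimatisation. From each shoal's mean occupancy of the top, middle and bottom, I will estimate D, the mutant mean minus the wild-type mean, and test D(exposed) − D(enclosed).

“Unaffected” will require intervals that exclude a meaningful effect in both arrangements. Any surface-dwellers get their own group, since that behaviour need not mean low anxiety. Nobody knows how common masking is, so I will let these recordings settle the labels.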